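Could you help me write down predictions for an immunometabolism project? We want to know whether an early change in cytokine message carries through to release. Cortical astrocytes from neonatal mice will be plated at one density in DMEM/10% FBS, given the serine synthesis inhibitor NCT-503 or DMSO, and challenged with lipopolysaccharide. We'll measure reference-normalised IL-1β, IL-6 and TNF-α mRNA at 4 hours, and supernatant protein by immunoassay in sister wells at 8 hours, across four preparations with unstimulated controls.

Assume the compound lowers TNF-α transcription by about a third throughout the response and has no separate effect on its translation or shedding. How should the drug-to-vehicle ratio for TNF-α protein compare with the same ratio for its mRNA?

The two ratios have different denominators. Reference-normalised mRNA approximates message per cell, whereas supernatant protein is output per well. Equal plating cancels cell number only if the drug leaves it unchanged afterwards. NCT-503 can slow proliferation, but astrocytes divide slowly, DMEM supplies serine, and the challenge lasts only 8 hours. With a short pretreatment and a non-toxic dose, the difference should be roughly a few percent. Even a 10% cell deficit would only move the protein ratio from 0.67 to 0.60. Days of pretreatment or evident cell loss would be needed for a large gap.

The measurements also differ in time, since mRNA is a snapshot and protein accumulates. This would matter if the drug delayed the response or acted only during part of it. Here transcription is reduced by the same fraction throughout, with translation and shedding unaffected, so cumulative release scales by that fraction too. Approximately first-order loss of TNF-α from the medium preserves the proportion.

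Residual microglia could supply much of the TNF-α, but they contribute to both message and protein, and sister wells from one preparation should contain similar proportions. Their contribution therefore largely cancels within each preparation, although it limits attribution to astrocytes.

The two drug-to-vehicle ratios should be about the same, roughly 0.67 for mRNA at 4 hours and roughly 0.67 for protein at 8 hours. TNF-α needs no second stimulus for release, and unstimulated background should be small. The ratios are best calculated within each preparation, using immunoassay readings within the standard curve.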